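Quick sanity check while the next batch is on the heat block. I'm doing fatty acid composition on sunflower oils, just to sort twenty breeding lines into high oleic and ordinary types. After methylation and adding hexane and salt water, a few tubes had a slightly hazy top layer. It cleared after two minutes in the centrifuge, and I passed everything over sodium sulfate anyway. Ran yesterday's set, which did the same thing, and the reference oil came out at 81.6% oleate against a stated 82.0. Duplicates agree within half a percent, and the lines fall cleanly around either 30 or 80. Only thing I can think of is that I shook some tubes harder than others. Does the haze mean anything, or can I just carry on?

Carry on. The haze was almost certainly tiny droplets of water suspended in the hexane, and shaking some tubes harder would do exactly that. Spinning them down and drying over sodium sulfate is the right treatment.

Your results back that up. Yesterday's set had the same haze, yet the reference came within 0.4 percentage points of its stated value and the duplicates agreed. With the lines separated by about 50 points, an error that size can't change a call, so there's no need to repeat anything.

For the batch on the block, let the tubes cool, mix by inversion or a brief vortex, and give them all the same two-minute spin. Leave a little hexane behind when you take off the top layer, so that you don't pick up the salt water. If the sodium sulfate all clumps, add a bit more until some stays loose. Keep running the reference oil with each batch, and you can sort the lines as planned.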